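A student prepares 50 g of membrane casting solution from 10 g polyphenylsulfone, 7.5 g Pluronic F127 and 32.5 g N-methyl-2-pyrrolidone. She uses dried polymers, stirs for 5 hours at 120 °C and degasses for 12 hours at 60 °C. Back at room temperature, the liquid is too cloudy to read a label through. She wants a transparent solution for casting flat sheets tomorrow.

Chill the sealed flask to about −16 °C, let it come back to 20–25 °C without heating, and cast as soon as it is clear and smooth.

**1. Why would a few hours at 45 °C fail?**

This system demixes as temperature rises. With 20 wt.% polyphenylsulfone and 15 wt.% additive, the two-phase region already includes 20 °C and extends to about 200 °C. Even dry ingredients therefore give a cloudy mixture at any warm setting.

**2. How long should the flask stay cold?**

The required time is not established. She can begin with one night, keep the batch if it gels, and allow a few hours for it to warm unopened. If haze survives the return, she should chill for longer before reformulating.

**3. Why can she cast at a temperature where it was cloudy before?**

The homogenized liquid is metastable and takes time to separate again. She should use an unheated plate and blade, avoid warming out bubbles, and watch a spare sample for haze to learn her working time.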